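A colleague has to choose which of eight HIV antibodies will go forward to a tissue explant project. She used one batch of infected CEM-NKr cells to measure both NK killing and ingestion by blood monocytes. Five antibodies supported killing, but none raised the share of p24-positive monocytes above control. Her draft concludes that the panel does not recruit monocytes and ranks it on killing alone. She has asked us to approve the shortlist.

The shortlist should wait, because the monocyte assay may have been unable to detect an active antibody. CEM-NKr suits killing assays, where contact is enough. For phagocytosis, the monocyte has to enclose a cell larger than itself, and this is the likely reason the line can give background readings throughout a titration. Ranking on these data could discard her best recruiter of monocytes. The killing results remain usable, but she should repeat the uptake measurement with smaller, primary targets.

1. Isolate CD4+ T cells from blood by negative selection and stimulate them with phytohemagglutinin for 48 hours.
2. Use them three to four days after infection. Check p24 in viable cells, accepting 10–40% positive.
3. Dispense 30,000 targets per well. Add antibody over 0.05–1 µg/mL and hold at 37°C for 30 minutes. Prepare matched irrelevant isotype wells and wells with no antibody.
4. Add 90,000 dye-labeled monocytes, checking CD89 expression if any candidate is an IgA. Incubate for three hours, as a reading before two hours may miss uptake.
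5. Wash the cells, stain surface CD3, and then fix, permeabilize, and stain for p24.
6. Select dye-positive cells and place the p24 gate using the no-antibody wells.
7. Calculate specific phagocytosis as the percentage of p24-positive monocytes with the candidate minus the percentage with irrelevant antibody.
8. Verify that positive monocytes lack surface CD3, which would point to attachment. Image some if the decision depends on distinguishing whole cells from virions or fragments.

Experience with CEM-NKr is mixed among laboratories, and the size explanation has not been tested on its own. She should therefore begin with a small titration and time course on both target types, using the same monocytes. Uptake confined to primary cells would show that her first screen gave false negatives. She can then run all eight on primary targets and rebuild the ranking from both functions.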